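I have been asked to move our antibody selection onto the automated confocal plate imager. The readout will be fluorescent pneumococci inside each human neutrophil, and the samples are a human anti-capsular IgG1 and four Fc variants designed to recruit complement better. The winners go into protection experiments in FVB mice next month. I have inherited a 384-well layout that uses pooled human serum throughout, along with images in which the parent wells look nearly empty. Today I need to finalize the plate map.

The imager will show me internalization, but it cannot correct for using a different complement source from the recipient's. That parent could be active in mouse serum and protective in mice, which would make the variants' lead on this layout misleading.

I will give half the plate to 2.5% FVB serum and half to 2.5% IgG/IgM-depleted human serum. Human neutrophils should work with both, and I will raise the mouse serum only if my positive control barely shows. Each half needs no antibody, irrelevant IgG1, and every candidate with its serum heat-inactivated at 56°C for 30 minutes.

After checking equal binding, I will dilute twofold from 8 µg/mL, opsonize for 20 minutes at 37°C, shake for 30 minutes with one neutrophil per ten bacteria, and fix. I must export raw intensities, since percent-of-parent would hide the parent's shift. My comparison is parent concentration over variant concentration at equal uptake, and the mouse half decides the shortlist.

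This effect is not widely tested, so I will request parent groups at matched and triple doses, followed for bacteremia and survival.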